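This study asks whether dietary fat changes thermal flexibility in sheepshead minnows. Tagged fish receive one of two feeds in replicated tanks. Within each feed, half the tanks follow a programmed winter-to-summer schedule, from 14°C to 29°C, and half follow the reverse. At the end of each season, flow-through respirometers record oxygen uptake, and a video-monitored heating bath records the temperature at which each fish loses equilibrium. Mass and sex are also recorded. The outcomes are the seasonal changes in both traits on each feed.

**Rationale.** We will not assume that opposite schedules cancel. Warm exposure and heat testing can keep tolerance elevated by around a degree, and metabolism depressed, through a month of cold. If cold leaves no matching trace, pooling retains half the bias, understating the tolerance response and overstating the metabolic one. The evidence is limited to one killifish species, so we will check for this in our fish.

**Timing.** Winter following summer will initially last eight weeks, and other seasons at least four. Different spare fish with matching histories will be tested at weeks four, six and eight, and winter will be extended if values are still moving. Respirometry will precede heating. Constant-temperature controls will track time and retesting effects. Some summer-first fish will skip summer heating, to distinguish hardening from slow acclimation.

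**Model.** We will fit `trait ~ feed * temperature * order + log(mass) + sex + (1 | tank) + (1 | tank:temperature) + (1 | fish)`, logging oxygen uptake. Period is excluded because it duplicates temperature by order. Individual slopes are excluded because each fish has one reading per temperature.

**Decision rule.** Before comparing feeds, we will contrast the schedules separately at 14°C and 29°C, with 95% confidence intervals. A difference at 14°C alone will be treated as probable warm carryover. Mean temperature effects, and their dependence on feed, will then be estimated from the first season only.

**Individual responses.** We will calculate summer minus winter tolerance and log2(summer/winter) mass-corrected oxygen uptake. Comparisons will be made within schedules, and conclusions must hold in both.

**Variances.** Residual variances will be fitted by temperature if they differ. A correlation between winter tolerance and seasonal change will not by itself count as a trade-off, because the change contains the winter value.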